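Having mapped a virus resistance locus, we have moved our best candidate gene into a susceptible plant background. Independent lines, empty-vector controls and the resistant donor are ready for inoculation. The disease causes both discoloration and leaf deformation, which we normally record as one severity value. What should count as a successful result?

Success means that independent lines reproducibly carry less virus than the empty-vector controls and improve in at least one symptom. They need not resemble the donor, since one gene may provide only part of its protection. Score discoloration and deformation separately, blind and on several dates, because an unchanged symptom can dominate a single value despite a tenfold drop in virus. Test each against the controls and measure load by qPCR. Few data show which symptom to expect to respond, so identify yours and specify it before repeating.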